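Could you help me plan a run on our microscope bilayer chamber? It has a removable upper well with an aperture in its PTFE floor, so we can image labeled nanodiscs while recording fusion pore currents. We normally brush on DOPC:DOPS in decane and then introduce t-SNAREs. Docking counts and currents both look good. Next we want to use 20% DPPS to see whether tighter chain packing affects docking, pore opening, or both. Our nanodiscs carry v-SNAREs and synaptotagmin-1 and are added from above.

The main change is how you load the lipid. DPPS is poorly soluble in decane whichever way the aperture faces. Your usual brushing mixture may give no membrane, or one with less DPPS than you weighed out. DOPS cannot stand in, because its unsaturated chains lack the packing you are testing. Hydrated lipid, however, can form a bilayer when decane is supplied afterward.

1. Make a 30 mM suspension in pure water. Each mass is total concentration × volume × mole fraction × molecular weight, so 2 mL takes 37.7 mg DOPC and 9.1 mg DPPS.
2. Add 1 µL of t-SNARE liposomes (roughly 400 µM lipid, 400 nM protein) to 5 µL of suspension. This replaces your later protein delivery step.
3. Cover the aperture with the mixture and keep the well level in a vacuum desiccator for 60 minutes.
4. Reassemble as soon as it is dry. Fill the lower, trans compartment with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Apply enough pressure from that side to drive a little buffer through the dried plug.
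6. Fill the upper, cis well with 25 mM HEPES, 100 mM KCl.
7. Sweep a clean brush dipped in plain decane over the opening, and follow thinning by capacitance.
8. Replace the upper buffer to clear loose lipid and protein. Add nanodiscs once the current is quiet.

This adapts a cup procedure, so establish it in your chamber with DOPS first. Those membranes also become your matched controls. At 0.5 mM free calcium, expect larger, steadier pores with DOPS and no clear change with DPPS. That contrast supports incorporation, which sealing alone cannot do, but it does not measure the DPPS fraction. Some decane will remain in both membranes.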